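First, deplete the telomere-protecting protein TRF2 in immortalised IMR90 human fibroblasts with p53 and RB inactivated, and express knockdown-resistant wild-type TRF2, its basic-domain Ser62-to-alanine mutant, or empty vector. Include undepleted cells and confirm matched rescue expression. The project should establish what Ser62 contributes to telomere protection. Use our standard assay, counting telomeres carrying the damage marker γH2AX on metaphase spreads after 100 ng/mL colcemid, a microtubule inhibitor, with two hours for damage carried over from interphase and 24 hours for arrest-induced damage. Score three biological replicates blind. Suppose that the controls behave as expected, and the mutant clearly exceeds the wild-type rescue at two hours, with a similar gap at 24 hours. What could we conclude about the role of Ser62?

A gap that is present at two hours and no wider at 24 looks like an interphase defect carried into mitosis. Could it just reflect too little mutant protein? Expression is matched and the wild-type rescue works, so I can dismiss that. The substitution impairs protection, although alanine removes a hydroxyl group as well as a possible phosphorylation site, leaving the mechanism open.

Does two hours of colcemid really mean at most two hours in mitosis? Only if cells were dividing on schedule beforehand. Without p53 and RB, these cells keep cycling with damaged telomeres throughout the days after knockdown. If some ends fuse, later mitoses can stall for hours without any drug, and prolonged arrest itself deprotects telomeres. The mutant could therefore bring arrest-induced damage into the supposed interphase sample while every control behaves normally.

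Would a few stalled cells matter? Spreads sample cells according to how long they stay in mitosis. If one division in ten stalled for ten hours, those cells would contribute about one cell-hour for every half contributed by normal half-hour divisions. Even after two hours of fresh arrivals, they would make up roughly a third of spreads. That could raise the mean substantially, though I cannot tell whether this mutant stalls.

Can the similar gap at 24 hours exclude a mitotic role? Cells keep entering arrest during treatment, while others die or slip out. If the most damaged mutant cells disappear first, the survivors understate the difference. Equal gaps are thus compatible with an unchanged arrest response, but are weak evidence for it.

I would conclude with good confidence that Ser62 is needed for full telomere protection, while leaving the cell-cycle stage unassigned. An interphase role is plausible, but mistaking earlier mitotic damage for it is a real risk. Before making that claim, I would score telomeric γH2AX directly in untreated interphase cells soon after depletion, and film the cultures with and without colcemid to measure mitotic duration and cell loss.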